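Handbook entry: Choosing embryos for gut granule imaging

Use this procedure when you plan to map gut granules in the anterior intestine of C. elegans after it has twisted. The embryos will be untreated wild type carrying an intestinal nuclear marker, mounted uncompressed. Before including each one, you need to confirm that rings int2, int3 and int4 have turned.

1. Confirm the strain and mount. Nuclei can look normal despite defective rotation in unc-6, unc-40 and madd-2 mutants, at an unmeasured frequency. These embryos are uncompressed wild type, where dorsal and ventral nuclei do accompany rotation of these rings.
2. Take a stack at 393–441 minutes, because most embryos will have turned all three rings.
3. View each ring in cross-section, so that you can distinguish dorsal and ventral from left and right.
4. Include embryos with a dorsal and a ventral nucleus in all three rings. The nuclear marker is enough here.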